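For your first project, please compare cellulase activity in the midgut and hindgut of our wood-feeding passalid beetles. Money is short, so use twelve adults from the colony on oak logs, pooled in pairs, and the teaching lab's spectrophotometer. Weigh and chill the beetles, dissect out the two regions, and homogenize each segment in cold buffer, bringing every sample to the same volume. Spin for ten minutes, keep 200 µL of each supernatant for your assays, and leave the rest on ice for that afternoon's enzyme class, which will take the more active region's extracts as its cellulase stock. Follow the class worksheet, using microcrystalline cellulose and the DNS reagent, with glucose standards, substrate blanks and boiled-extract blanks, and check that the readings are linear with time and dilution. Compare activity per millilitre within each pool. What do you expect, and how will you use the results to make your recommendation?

I tentatively expect more activity in the midgut extracts. The hindgut houses much of the microbial fermentation, but many of its enzymes may be attached to cells or wood fragments and end up in the pellet, whereas secreted midgut enzymes should stay in solution. Both will probably act slowly on crystalline cellulose.

Losing bound enzyme would worry me if I were claiming to locate cellulose digestion in the living beetle. So would measuring per millilitre, since a larger segment could win just by supplying more tissue. But the class will pipette these same supernatants, so activity per millilitre is what they need to know. Likewise, the worksheet buffer might favor one region's enzymes through its pH, but the students will be working in that buffer too.

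The extracts bring more than cellulase into the tube. Sugars from digested oak will reduce DNS, and brown gut material will absorb light, probably unequally between regions. My boiled-extract blanks account for most of that, while the substrate blanks cover reducing material in the cellulose. Cellulose also adsorbs enzymes, and oak tannins could inhibit them, but serious distortion should show in the dilution check. Gut proteases might erode the stock before class, although I doubt a few hours on ice would reverse a clear difference, and rapid loss would bend my time course.

I will follow the plan as given, convert blank-corrected readings in the linear range to glucose equivalents per minute per millilitre, and examine the six paired differences between midgut and hindgut. If one region consistently leads, I will recommend its extracts as the stronger soluble cellulase stock under worksheet conditions. If both are active and the pools disagree, I will tell the class that either will serve.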